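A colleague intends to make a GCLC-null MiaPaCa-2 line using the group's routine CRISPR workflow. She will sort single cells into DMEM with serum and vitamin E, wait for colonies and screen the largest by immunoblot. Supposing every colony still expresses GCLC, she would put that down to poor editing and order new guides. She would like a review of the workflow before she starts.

The medium needs changing. Most unsupplemented GCLC knockout MiaPaCa-2 cells die within three to four days, and vitamin E does not rescue them. About half of the death depends on caspases, the remainder is unexplained, and ferroptosis makes no detectable contribution. Even excellent guides could therefore leave her with only colonies that retain GCLC.

She should proceed as follows.

1. Prepare DMEM with 7.5% FBS, adding 3 mM reduced glutathione freshly dissolved in water and 100 µM β-mercaptoethanol. This is the change that matters most, as the combination largely prevents the death. Glutathione alone sustains four days of growth but yields almost no colonies.
2. Sort single transfected cells into that medium 24 hours after transfection. Keep them at 37 °C and 5% CO2, with both supplements at every feed.
3. Pick small colonies as well as large ones. Supplemented knockouts still grow more slowly than wild type, so choosing by size works against her.
4. Confirm knockout by immunoblotting and sequencing. Intracellular glutathione stays depleted in this medium, so a low reading does not mean the supplements have failed.
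5. Test the confirmed clones, because results are mixed across labs. Compare no supplement, both supplements and 10 µM vitamin E alone by propidium iodide staining after 72–96 hours. Run an xCT knockout alongside to establish that the vitamin E works. If it rescues her GCLC clones, she should confirm lipid peroxidation with BODIPY C11 and add ferroptosis protection. If neither treatment rescues, she should screen other media.
6. Judge any cloning medium by colony formation. Plate 1,000–3,000 cells per 60 mm dish and stain with 5% Giemsa at days 10 and 17.

She should expect the supplement pair to protect her clones and vitamin E to protect only the xCT control. My recommendation is to keep the current guides and sort into glutathione plus β-mercaptoethanol.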